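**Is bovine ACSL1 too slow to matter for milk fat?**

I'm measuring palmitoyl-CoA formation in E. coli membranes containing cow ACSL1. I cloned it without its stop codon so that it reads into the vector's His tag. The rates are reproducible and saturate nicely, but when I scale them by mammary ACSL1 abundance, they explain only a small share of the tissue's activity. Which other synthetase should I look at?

Dropping the stop codon put extra residues on the C-terminus. In human ACSL6, a short tag there can cut activity per enzyme around tenfold relative to an N-terminal tag without abolishing it, so your shortfall could be artificial. Before pursuing other synthetases, restore the stop and move the tag to the N-terminus. Reports are mixed, and cow ACSL1 may behave differently. Check by assaying both versions beside untagged enzyme, each expressed separately and quantified with the same ACSL1 antibody. Trust the untagged values, and inspect the constructs behind any literature numbers too.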